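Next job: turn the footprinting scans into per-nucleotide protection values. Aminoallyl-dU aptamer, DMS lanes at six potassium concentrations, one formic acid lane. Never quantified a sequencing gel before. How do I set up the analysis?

I'd fit the bands in SAFA, a free program that straightens lanes and separates overlapping peaks. If it won't install, export lane profiles from Fiji and fit them in Fityk. Use the original, unsaturated scans, and linearise .gel files before using Fiji, since they are often square-root encoded.

Assign bands from the formic acid lane, counting from the labelled end. Unlike thymine, aminoallyl-dU (X) cleaves in both reactions, so read that lane as A+G+X and the DMS lanes as G+X, or each X will shift your later assignments. Its band strength is uncertain, so check the pattern against your sequence, anchoring on a distinctive cluster because X also alters the spacing. Fit X peaks separately and score only guanines, since an X beside a protected G run can pass for an exposed guanine.

Subtract background, then divide each peak area by the summed areas of a few guanines that don't respond to potassium. If there are none, use total lane signal, including unsaturated full-length material. Check that roughly 70 percent or more remains uncut, since overreaction exaggerates short fragments.

Calculate protection as one minus the ratio of each normalised band to the same band at zero or lowest potassium. Zero means unchanged, one means fully protected, and negative values mean enhanced reactivity. Report unresolved guanines as a group.

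Plot protection against potassium and fit a shared midpoint for guanines that move together, treating any Hill coefficient cautiously with only six points. On repeat gels, aim for three independent titrations and include a piperidine-treated lane without DMS, so you can subtract background cleavage.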